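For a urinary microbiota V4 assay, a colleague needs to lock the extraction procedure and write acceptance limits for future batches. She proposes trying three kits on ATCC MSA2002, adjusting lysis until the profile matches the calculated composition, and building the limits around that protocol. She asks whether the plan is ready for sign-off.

Her limits could enshrine a protocol tuned to a misleading target. One lot of MSA2002, and perhaps others, gives excess *Bacillus*, sometimes five times the expected share, with extraction methods that recover another mock adequately.

She should drop the lysis tuning, add a different vendor's whole-cell mock, and extract both in duplicate per kit. Both count unless every kit shows the same severe skew in one, which she should then report and omit from ranking. Hold sign-off until she has provisionally chosen a kit this way, and draft the limits around that kit.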